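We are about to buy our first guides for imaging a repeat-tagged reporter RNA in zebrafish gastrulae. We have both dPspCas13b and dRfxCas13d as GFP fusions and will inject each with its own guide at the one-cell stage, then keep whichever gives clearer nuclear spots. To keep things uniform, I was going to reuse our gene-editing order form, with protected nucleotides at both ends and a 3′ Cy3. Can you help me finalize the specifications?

Write two specifications, each modifying only the free spacer end. For PspCas13b, request 5′-Cy3-spacer-repeat-3′-OH, optionally with 2′-O-methyl phosphorothioate on the first three nucleotides. For RfxCas13d, the spacer is 3′, so put that protection on the last three. Leave both direct repeats native, because the proteins must recognize them. Your form would put Cy3 on the PspCas13b repeat, which can abolish labeling and make you discard a useful protein. Evidence for that failure is limited, so include unmodified and non-targeting guides and judge by GFP spots.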